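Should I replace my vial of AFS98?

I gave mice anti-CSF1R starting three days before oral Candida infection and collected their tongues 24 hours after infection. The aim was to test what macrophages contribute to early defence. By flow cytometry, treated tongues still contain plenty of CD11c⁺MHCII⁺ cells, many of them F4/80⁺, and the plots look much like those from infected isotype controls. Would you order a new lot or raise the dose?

The usual check is to look for missing macrophages, but in the tongue that can make a working antibody look useless. A four-day course mainly removes Langerin⁺ dendritic cells. The Langerin⁻ CD11c⁺MHCII⁺ cells, mostly macrophages and monocyte-derived cells, stay at about control numbers.

Before changing the treatment, look for the cells that should disappear. Routine digestion can leave them in the epithelium, so trim off the muscle, mince, and digest for 45 minutes at 37°C in 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I. Strain, and skip the density gradient.

Split live CD45⁺CD11c⁺MHCII⁺ events by Langerin and CD11b, using Ly6C and CCR2 to flag incoming monocytes. CD64 will not identify macrophages here, because the Langerin⁺ dendritic cells also express it strongly. Compare bead-based counts with your infected isotype group, since infection itself lowers Langerin⁺ numbers.

If most Langerin⁺ cells are gone, ideally in stained epithelial sheets too, keep your vial. Evidence for this pattern is limited and allows for some macrophage loss, so add uninfected mice with and without antibody to check the residents.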